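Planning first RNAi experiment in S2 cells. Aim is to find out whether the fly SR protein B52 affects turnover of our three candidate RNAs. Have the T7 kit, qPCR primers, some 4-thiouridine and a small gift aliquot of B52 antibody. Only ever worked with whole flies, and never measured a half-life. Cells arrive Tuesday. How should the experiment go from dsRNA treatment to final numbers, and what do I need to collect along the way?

I'd use four days of RNAi, then 4sU labelling. Before Tuesday, make two nonoverlapping 300 to 500 bp B52 dsRNAs and a GFP control. Order biotin-HPDP and streptavidin beads.

Once cells grow steadily at 25°C, soak one million with 15 µg dsRNA in 1 ml serum-free medium for 45 minutes, then add 2 ml complete medium. Run three independent experiments, saving lysates for one western to conserve antibody.

Label with 200 µM 4sU for one hour. Spike 50 µg extracted RNA (pool wells) with a 4-thio-UTP transcript, save 10% as input, then biotinylate and capture. Include unlabelled cells for background.

Run qPCR on input and eluate, correcting for dilution and spike recovery to get the labelled fraction, F. Assuming steady state, half-life in hours is −0.693/ln(1−F). If capture disappoints, try an actinomycin D time course.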